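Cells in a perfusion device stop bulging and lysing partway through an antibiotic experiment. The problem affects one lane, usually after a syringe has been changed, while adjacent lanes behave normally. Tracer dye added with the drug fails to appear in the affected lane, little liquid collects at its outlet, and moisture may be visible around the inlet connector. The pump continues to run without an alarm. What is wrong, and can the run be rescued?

The inlet connection is most likely leaking, having been loosened during the syringe change. The drug is escaping before it reaches the cells, and the pump sees no resistance to trigger an alarm. Without fresh medium the cells may also stop growing, which itself halts β-lactam lysis.

Dry the connector, hold a tissue against it and watch with the pump running. If it wets, stop that lane and clamp its outlet. Replace any cracked fitting, or trim the tubing end square, then prime the line while disconnected and rejoin it droplet to droplet to exclude air. Check that no liquid has reached the objective.

If it leaks again, suspect a bubble or clog that is raising the pressure and forcing the joint open. Inspect the inlet and channel under the microscope and look for kinked outlet tubing. Small bubbles in PDMS often clear under gentle, sustained pressure, but a hard flush can strip cells or break the bond. If the joint stays dry, check that the pusher block touches the plunger and that any valve is open. A persistent clog or a leak between chip and glass means moving to a spare lane or new device.

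Count the repair as successful only when dye reaches the cells and the outlet delivers the expected volume. Weighing is easiest, since 5 µL/min should give about 50 mg in ten minutes.

The adjacent lanes remain usable, provided that you don't interrupt a shared pump for long, and so do this lane's data up to the last confirmed flow. Censor its cells at that point, and don't score them as survivors. If they had never received drug and resume normal growth, you can restart with dye arrival as time zero. Otherwise, repeat the lane, because interrupted exposure changes lysis timing.

Next time, connect both primed syringes through a switching valve and tape down the tubing, so that changes never tug on the inlet.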